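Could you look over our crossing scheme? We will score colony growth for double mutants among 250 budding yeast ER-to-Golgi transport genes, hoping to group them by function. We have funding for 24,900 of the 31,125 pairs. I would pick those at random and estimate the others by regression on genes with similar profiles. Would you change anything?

Go ahead and pick the pairs at random. The layout needs rethinking when half or more of a map will be unmeasured. At that point, crossing a random reference panel against every gene can predict better, as it does in yeast secretory data with scores hidden computationally. Labs don't all find the same thing, so anyone planning such a sparse screen should first try both layouts by masking a similar dense map.

Your funding covers 80% of the pairs, leaving only a fifth to estimate. That is comfortably inside the range, up to about 40% missing, where scattering is the sensible default and can be the more accurate choice.

List all 31,125 pairs, shuffle them, and cross the first 24,900. Score the colonies, find each gene's closest profiles, and run your regression to fill the gaps. Expect a correlation above about 0.4 between predicted and true scores, and mark which entries are estimates when you group the genes. Keep the scheme you proposed.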